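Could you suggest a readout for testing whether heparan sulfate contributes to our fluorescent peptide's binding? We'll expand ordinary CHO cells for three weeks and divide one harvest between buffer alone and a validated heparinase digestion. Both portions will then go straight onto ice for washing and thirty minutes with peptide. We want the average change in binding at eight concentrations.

Comparing deficient cells with normal ones after lengthy culture raises the question of whether the deficient population has been replaced along the way. When yeast are induced to rearrange a chromosome, for instance, many colonies recovered are unchanged, probably because escaping rearrangement helps them survive. Among glycosaminoglycan-deficient CHO mutants, heparan sulfate-positive cells can take over within weeks, for unknown reasons, and erase a real binding difference.

Replacement, though, requires growth or selective survival after the deficiency is established. All your expansion comes before digestion, and both portions come from one harvest, so there is no opportunity for a takeover.

An ordinary bulk fluorescence assay will do. Use equal cell numbers, wash away free peptide in the cold, lyse, and read in a plate reader. Subtract background and compare digested with buffer-treated cells at each concentration.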